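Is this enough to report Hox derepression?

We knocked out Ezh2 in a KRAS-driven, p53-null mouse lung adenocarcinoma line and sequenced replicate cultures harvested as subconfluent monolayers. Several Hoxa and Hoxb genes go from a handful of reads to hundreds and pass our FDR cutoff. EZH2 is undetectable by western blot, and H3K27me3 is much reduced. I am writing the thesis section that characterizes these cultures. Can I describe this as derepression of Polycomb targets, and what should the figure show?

Most people would start by plotting the Hox counts beside the blots and calling it derepression, and that is right for your experiment.

The expectation that Hox genes will rise becomes unreliable when this kind of cancer is sampled as tumoroids or tumors. Ezh2-null tumoroids preserve H3K27me3 at Hox promoters, leaving them silent while lineage genes such as Foxp2 respond. You harvested monolayers, however, and your claim concerns those same monolayers. Hox induction is the expected outcome there, and your blots independently establish the knockout.

Show normalized counts for every replicate, so readers can see that the null cells have substantial expression. Give the log fold changes and adjusted P values from your ordinary knockout versus control comparison, using shrunken fold changes because the control counts are low. Put the EZH2 and H3K27me3 blots alongside, with their loading controls. Then write that Ezh2 deletion derepressed these Hox genes in monolayer culture, and list the medium and harvest density in your methods. That statement needs no additional experiment.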